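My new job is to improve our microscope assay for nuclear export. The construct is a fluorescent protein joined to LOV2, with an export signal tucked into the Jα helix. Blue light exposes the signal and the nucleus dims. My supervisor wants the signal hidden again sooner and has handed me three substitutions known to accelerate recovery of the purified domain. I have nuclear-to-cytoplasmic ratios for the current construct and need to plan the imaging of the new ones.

I should image each mutant beside the parent before any blue light, expecting some export already. Recovery mutations can damage caging, and normalizing each trace to its first frame would hide that. I will compare raw nuclear-to-cytoplasmic ratios at similar expression, illuminate, and drop anything leaky or unresponsive. For survivors I will time the return in cells, remembering that import also limits it. The gain may be far smaller than the purified domain promises. The evidence comes largely from one recombinase fusion and other reports are mixed, so these controls must decide.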